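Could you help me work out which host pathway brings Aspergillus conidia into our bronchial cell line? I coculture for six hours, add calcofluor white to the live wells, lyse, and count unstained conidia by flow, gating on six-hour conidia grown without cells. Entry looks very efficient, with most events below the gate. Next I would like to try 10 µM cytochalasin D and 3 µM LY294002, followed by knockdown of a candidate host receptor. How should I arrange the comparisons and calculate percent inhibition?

Replace the readout first, because your baseline may consist largely of external conidia. Epithelial cells can suppress conidial metabolism within three hours without engulfing anything, and conidia in coculture can stain faintly while fully exposed to dye. Your gating sample never experiences this, however well you match its timing. A treatment could thus change apparent entry just by changing staining, while a real block goes unnoticed.

I would proceed in this order.

1. **Prepare a new baseline.** Stain all conidia with calcofluor before infection, simply to find them later. Use identical serum conditions throughout, and sample early as well as at six hours.
2. **Outline the cells.** Fix each sample, then give it 30 minutes in 5 µg/mL fluorescent wheat germ agglutinin.
3. **Determine where each conidium sits.** Take confocal z-stacks from below the monolayer to above it. Accept a conidium as internal only if side views place it entirely within the cell. Single planes overcount.
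4. **Quantify entry.** Classify 100–200 cell-associated conidia per well, with triplicate wells in three independent experiments. Uptake is U = 100 × internal / (internal + surface-bound). Be prepared for a fifth or less, although that guide rests on narrow evidence and your line may differ.
5. **Run a positive control.** Macrophages should reach roughly 70% or more within an hour.
6. **Test the drugs on conidia alone.** At your doses, both can nearly shut down conidial metabolism. Compare them with vehicle using FUN-1. If the signal falls, you cannot assign reduced entry to the host alone. A low signal does not establish death, either.
7. **Make the comparisons by imaging.** Pair drugs with vehicle and the knockdown with a nontargeting control. Within each experiment, percent inhibition is 100 × (1 − U treated / U control).

If you later need the speed of flow, first require distinct populations, bright external conidia in coculture, and agreement with the stacks, including before appreciable entry begins. Antibody staining of external conidia needs those checks too.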